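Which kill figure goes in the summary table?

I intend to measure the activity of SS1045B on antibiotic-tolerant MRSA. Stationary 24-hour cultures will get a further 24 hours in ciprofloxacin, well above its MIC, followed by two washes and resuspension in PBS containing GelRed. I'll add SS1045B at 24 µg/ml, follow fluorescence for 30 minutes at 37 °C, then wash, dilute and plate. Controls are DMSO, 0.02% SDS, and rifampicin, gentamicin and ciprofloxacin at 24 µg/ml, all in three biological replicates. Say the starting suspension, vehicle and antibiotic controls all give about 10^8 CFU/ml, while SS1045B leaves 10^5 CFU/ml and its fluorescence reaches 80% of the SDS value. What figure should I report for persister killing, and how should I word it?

Let's put the two readouts side by side. Going from 10^8 to 10^5 CFU/ml leaves 0.1% able to form colonies. The 80% fluorescence measures dye entry relative to a detergent, which has no fixed conversion to deaths, so our kill figure must come from the plates.

Could ciprofloxacin have handed us an unusually fragile minority? Classic persister isolation relies on a growing culture in which the antibiotic kills nearly everything and leaves rare survivors. Stationary S. aureus is different, because much of the population is already tolerant. Unless we concentrated the cells heavily, recovering 10^8 CFU/ml from a culture of roughly 10^9 means we kept a substantial share, so selection of a rare oddity is unlikely.

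Could the survivors still be damaged? Some may be, but they withstand washing, hold their count in vehicle and form colonies. Ciprofloxacin acts on DNA topoisomerases, and we have no particular reason to think it would make membranes fragile enough to explain a thousandfold loss. We would need a parallel culture without ciprofloxacin to claim identical sensitivity in untreated cells, but our claim concerns the cells that survive treatment.

We should also ask what establishes tolerance. Thirty minutes in PBS is a weak challenge for conventional antibiotics, so those controls mainly provide a matched comparison. The real evidence is survival for 24 hours well above the ciprofloxacin MIC.

We can therefore report a 3 log10 reduction, or about 99.9% killing. Our wording could be: "SS1045B (24 µg/ml, 30 minutes, 37 °C, PBS) reduced viable counts of stationary-phase, ciprofloxacin-tolerant MRSA persisters by approximately 3 log10 relative to DMSO, from 10^8 to 10^5 CFU/ml (n = 3), while the comparator antibiotics produced no detectable reduction." We list the 80% separately as membrane permeabilisation and avoid saying "eradicated".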